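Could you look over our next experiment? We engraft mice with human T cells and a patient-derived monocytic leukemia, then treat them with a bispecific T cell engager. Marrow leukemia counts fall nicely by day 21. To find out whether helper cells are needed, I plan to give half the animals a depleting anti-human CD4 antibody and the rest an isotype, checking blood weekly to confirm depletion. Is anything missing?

Monocytic leukemias often express CD4. Your antibody could therefore suppress the leukemia itself, hiding any protection lost with the helper cells. Neither the isotype nor the blood checks would exclude this.

First stain your inoculum and blasts recovered from untreated mice with the depleting clone, gating out T cells. Include Fc block, a viability dye, an isotype and human T cells as a positive control. If the blasts are negative, proceed. If they are positive, omit the antibody and engraft T cells with or without the CD4 subset, comparing engager with control treatment for each graft.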